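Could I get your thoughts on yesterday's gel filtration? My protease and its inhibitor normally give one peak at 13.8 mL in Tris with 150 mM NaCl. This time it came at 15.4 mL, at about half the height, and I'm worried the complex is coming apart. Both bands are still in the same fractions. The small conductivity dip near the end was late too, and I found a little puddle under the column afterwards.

Your complex is probably fine, and the puddle points to a leak. The conductivity dip comes from small molecules, so dissociation can't move it. If buffer escapes before the column, the pump counts volume that never passes through the resin, making everything appear late. Some sample can escape too, which would help explain the shorter peak. Both bands staying together is also reassuring.

Run buffer at your usual flow rate and touch a dry tissue to each fitting, starting at the column inlet and top adapter, then the injection valve and outlet. Remake the wet connection, replacing the connector if it's worn, since overtightening can make things worse. Then weigh five minutes' worth of outflow. Your shift suggests a shortfall of about 10%, and the dip should have been late by a similar proportion.

If the fittings are dry but delivery is still low, purge the pump and check for leaking seals. Look at the column too, and if air got in, flush with several volumes of degassed buffer at low flow.

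Once the flow is right, inject a little complex and expect 13.8 mL again. I'd only suspect the proteins if the dip returns to normal while the peak stays late, in which case compare it with protease alone. Yesterday's fractions should be usable if the band ratio looks normal.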